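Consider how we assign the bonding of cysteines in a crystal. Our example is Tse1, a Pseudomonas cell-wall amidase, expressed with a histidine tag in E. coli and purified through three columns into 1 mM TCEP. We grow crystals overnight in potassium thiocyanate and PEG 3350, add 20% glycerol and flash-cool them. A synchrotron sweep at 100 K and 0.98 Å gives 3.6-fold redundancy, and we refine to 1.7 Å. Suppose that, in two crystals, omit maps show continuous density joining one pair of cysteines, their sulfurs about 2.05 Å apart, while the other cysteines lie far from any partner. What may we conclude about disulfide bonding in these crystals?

I start with the geometry. A disulfide bond is about 2.05 Å long, whereas nonbonded sulfurs in contact sit roughly 3.6 Å apart. At 1.7 Å resolution, coordinate errors for ordered atoms are roughly 0.1–0.2 Å, so the distinction is comfortable, and continuous omit density shows that the link isn't merely imposed by refinement restraints.

Could the X-rays have broken other disulfides? These bonds are among the first things damaged, even at 100 K. I don't have the flux, but a single sweep with 3.6-fold redundancy might deliver roughly one to a few MGy, against the 20–30 MGy at which diffraction seriously deteriorates. Partial cleavage is therefore plausible. However, in a vitrified crystal a broken bond leaves its sulfurs close together, typically about 3–4 Å apart, perhaps with one side chain rotated or disordered. To leave cysteines far from any partner, the backbone would have to move several ångströms, which it cannot readily do at this temperature. Damage could weaken the observed bridge, but it wouldn't explain the isolated cysteines.

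Then I wonder about the TCEP. If the protein is at roughly 10 mg/ml, that is about 0.5 mM, so 1 mM reductant is only a modest excess. Air-saturated solution holds roughly 0.25 mM oxygen and can be replenished, while TCEP can oxidise over time and reacts slowly with shielded disulfides. The bond could thus have survived purification or formed during handling. Either history leaves it present in the crystal, and neither suggests that the density is misleading.

I would conclude that Tse1 in these crystals contains one disulfide, joining the identified pair, and that its other cysteines are not disulfide bonded. I'd model it that way. The structure alone doesn't establish when the bond formed or whether it is present inside Pseudomonas.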